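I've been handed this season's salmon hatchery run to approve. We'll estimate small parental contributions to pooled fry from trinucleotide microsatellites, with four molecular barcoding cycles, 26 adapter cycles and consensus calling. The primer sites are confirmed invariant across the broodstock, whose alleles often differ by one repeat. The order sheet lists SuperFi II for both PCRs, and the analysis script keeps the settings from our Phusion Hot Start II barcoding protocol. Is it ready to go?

Null alleles are what people usually fear with fish microsatellites, but invariant primer sites take care of that.

I'm less comfortable that a component has been replaced by an apparent equivalent while the calibration stays put. Equivalence on paper covers only the errors someone has rated. Others can shift unnoticed, and if they arise in the first few copies, agreement among later copies won't expose them.

Our script allows for the stutter that Phusion produces. If the replacement slips more, a prolific parent's allele will spill extra molecules into the length one repeat below. We'd credit offspring to fish that carry the shorter allele and may have contributed none.

I have grounds to suspect that direction. With tetranucleotide repeats, SuperFi II gives around twice Phusion's stutter, though both are proofreaders with DNA-binding domains. Changing the enzyme for four barcoding cycles can do more than changing it for the long adapter PCR, and consensus leaves the relative difference intact. This is unexplained and rests on one panel, so I need a measurement on our trinucleotides.

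Before approving the run, I'll barcode the same fin-clip DNAs from individual genotyped fish with each enzyme, holding the adapter enzyme constant. For every locus I'll calculate the fractions one repeat short and one repeat long, before and after consensus, with at least three reads per family. If SuperFi II is worse, we'll barcode with Phusion. Either way, the script gets thresholds measured with the enzymes and lots we will actually use.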